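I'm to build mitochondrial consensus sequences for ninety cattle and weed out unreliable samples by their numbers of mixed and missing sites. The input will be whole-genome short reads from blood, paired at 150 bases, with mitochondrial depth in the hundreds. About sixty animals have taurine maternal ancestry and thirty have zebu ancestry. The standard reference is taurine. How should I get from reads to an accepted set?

Thin coverage is the obvious fear, but depth in the hundreds is ample for a consensus. What bothers me is applying one quality score to two groups that differ in something else it might register. Whichever has more of that something will look worse. Rarity maps go wrong this way: poorly collected species get tiny mapped ranges, so collecting sites pass for hotspots.

Here the extra ingredient would be divergence from the reference. In donkeys, mapping across deep lineages inflates mixed sites even with high depth, mapping quality above 30 and a 15% threshold. I suspect that a taurine reference would have me discard good zebu samples.

So my first mapping will only assign lineages. I'll then pick a complete reference near each lineage's root and map every sample to each with identical settings. If the bias applies to cattle, each lineage should look worse on the other's reference. I'll build the consensuses from matched alignments, and only then exclude counts above the upper quartile plus 1.5 interquartile ranges, with separate limits if the lineages' distributions differ.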